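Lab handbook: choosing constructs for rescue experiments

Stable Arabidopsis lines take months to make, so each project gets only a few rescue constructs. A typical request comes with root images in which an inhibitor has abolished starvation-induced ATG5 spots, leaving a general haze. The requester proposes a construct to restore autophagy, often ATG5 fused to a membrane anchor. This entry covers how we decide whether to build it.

1. Establish that membrane binding needs rescuing. A haze can conceal ATG5 already attached to tiny membranes, in which case an anchor addresses the wrong defect.
2. Repeat the imaged treatment exactly, alongside fed and starved vehicle controls, so that blots and pictures are comparable.
3. Extract roots in cold sucrose buffer without detergent to preserve membranes. Clear twice (15 minutes, 1,600 × g), retain lysate, and pellet (20 minutes, 137,000 × g).
4. Probe all fractions for ATG12–ATG5 and ATG18. Lysate reveals protein loss, while PIP2;7 and soluble UGPase verify separation.
5. Express pellet target/PIP2;7 relative to the vehicle value, which corrects for membrane recovery.
6. Measure ATG8–PE near 30 minutes, before turnover lowers it. Use a 13% gel with 6 M urea and an atg5 null to identify the band.
7. Consider the anchor if pellet ATG5 falls despite stable totals. If it holds or climbs while ATG8–PE falls, target events between binding and completed lipidation. If both hold, target assembly.
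8. Confirm retention by flotation before cloning, because aggregates pellet too.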